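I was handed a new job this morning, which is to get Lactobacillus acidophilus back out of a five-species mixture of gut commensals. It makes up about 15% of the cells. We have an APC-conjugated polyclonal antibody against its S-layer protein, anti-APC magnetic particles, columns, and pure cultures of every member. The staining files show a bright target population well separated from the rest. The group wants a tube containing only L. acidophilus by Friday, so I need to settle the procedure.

A magnet retains everything attached to a labelled cell, including bacteria of other species. Good staining therefore does not promise me a pure eluate. Column washes will leave those neighbours attached, and I doubt a strainer would help. Since the contacts seem to depend on surface proteins, I need a short trypsin digestion once the beads are on. My worry would be losing the label, but fluorescence and magnetic retention can both survive it.

I will give the cells 15 minutes with antibody at room temperature and wash them at 13,000 × g for 5 minutes. The pellet goes into 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum, followed by 10 µL of particles for 15 minutes at 4 °C.

Next I will split the sample, wash both halves in separation buffer, and repeat the spin. I must remove the supernatant carefully, or the serum will inhibit the trypsin. One half gets about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, and the other gets buffer.

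Each half then goes onto its own conditioned column in the magnet. I will collect the flow-through, wash three times with separation buffer, and elute off the magnet with 500 µL.

The untreated half matters because support for this approach comes from just one strain and antibody. I will run all four fractions on the cytometer, with gates drawn from our pure cultures, since polyclonals can stain other species faintly. Digestion should reduce the dark events in the eluate without lowering target yield. If yield suffers, I will cut the incubation time.

Before handing anything over, I will look for surface fluorescence by microscopy, plate the eluate, and send some for sequencing. A mixed clump would pass my cytometry gate as a single good cell.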